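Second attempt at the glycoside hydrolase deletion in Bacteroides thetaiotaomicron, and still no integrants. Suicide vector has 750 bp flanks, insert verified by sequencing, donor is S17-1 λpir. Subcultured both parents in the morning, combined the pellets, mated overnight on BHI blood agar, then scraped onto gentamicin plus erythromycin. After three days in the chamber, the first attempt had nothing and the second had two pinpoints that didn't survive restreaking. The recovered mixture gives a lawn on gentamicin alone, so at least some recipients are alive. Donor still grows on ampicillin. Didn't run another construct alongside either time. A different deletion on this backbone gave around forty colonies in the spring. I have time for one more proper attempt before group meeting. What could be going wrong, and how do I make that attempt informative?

My best bet is inefficient mating. Forty colonies leaves little margin, so a modest drop could give zero. I'd check these in order:

- Mating atmosphere. If you mated in the chamber, switch to air, which suits the donor. Keep the cells in a thick spot on a dry plate for 16 to 20 hours at 37°C.
- Growth phase. Subculturing together can let the donor overshoot. Stagger them to catch the recipient at OD600 0.1 to 0.3 and the donor at 0.4 to 0.6, and wash off the ampicillin.
- Selection. Make fresh plates with 200 µg/mL gentamicin and 25 µg/mL erythromycin, and prereduce them.

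Run the spring construct alongside using the same recipient culture, plus a no-donor control. Scale up about fivefold, plate everything, and allow four to five days. Count dilutions on gentamicin alone, since a lawn can hide heavy losses, and streak an erythromycin-resistant Bacteroides on the selection plates.

If that strain fails, suspect the plates or chamber. If it grows but both matings fail, suspect transfer. If only the spring construct works, retransform yours into the spring S17-1 stock, then try 1 to 1.5 kb flanks with shifted outer ends in case one carries something toxic. Any of these gives you a result for group meeting.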